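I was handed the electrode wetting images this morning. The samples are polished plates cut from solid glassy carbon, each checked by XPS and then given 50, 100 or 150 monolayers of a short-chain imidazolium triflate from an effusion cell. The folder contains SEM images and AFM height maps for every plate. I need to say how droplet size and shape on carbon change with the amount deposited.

Can I trust that carbon is still beneath the liquid? With about 20 nm of evaporated carbon on indium tin oxide, I couldn't assume so. This sort of salt can open that coating by around 100 monolayers, and an earlier XPS scan would tell me nothing about it. These plates, however, are glassy carbon all the way through, so there is no coating to lift or oxide to expose. I'll keep all three doses, measure footprints and heights in the normal way, and plot the distributions against the amount deposited.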